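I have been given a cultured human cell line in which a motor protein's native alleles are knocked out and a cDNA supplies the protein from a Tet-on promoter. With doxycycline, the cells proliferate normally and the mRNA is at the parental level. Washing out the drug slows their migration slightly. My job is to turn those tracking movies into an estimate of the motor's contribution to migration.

My "on" cells could already be poor migrators. They lack native regulation, and normal mRNA and proliferation do not guarantee normal movement, so washout might reveal only part of the defect. I will track the parental line, this line and a native-promoter add-back together, with and without doxycycline. Dividing the on and off speeds by the matching parental speeds gives the baseline and total effects. If the on state is slow and the add-back rescues it, that loss also belongs to the gene. Only this measurement can tell me whether it applies here.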